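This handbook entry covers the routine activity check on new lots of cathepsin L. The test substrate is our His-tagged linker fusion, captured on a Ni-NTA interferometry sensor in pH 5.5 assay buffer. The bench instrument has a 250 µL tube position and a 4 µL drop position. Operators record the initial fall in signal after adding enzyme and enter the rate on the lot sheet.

1. Wash the loaded sensor in a tube for 60 seconds to remove excess substrate. Expect a decline, because acid weakens tag binding.
2. Wash in a fresh drop for 30 seconds. Net leaching essentially stops in this volume, so the trace should level.
3. Replace the drop with enzyme and fit roughly seconds 2 to 10. Digesting in a tube would count leaching as activity.
4. Run a buffer-only drop for the same duration and subtract any rate. It should be nearly flat, but supporting evidence is limited.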